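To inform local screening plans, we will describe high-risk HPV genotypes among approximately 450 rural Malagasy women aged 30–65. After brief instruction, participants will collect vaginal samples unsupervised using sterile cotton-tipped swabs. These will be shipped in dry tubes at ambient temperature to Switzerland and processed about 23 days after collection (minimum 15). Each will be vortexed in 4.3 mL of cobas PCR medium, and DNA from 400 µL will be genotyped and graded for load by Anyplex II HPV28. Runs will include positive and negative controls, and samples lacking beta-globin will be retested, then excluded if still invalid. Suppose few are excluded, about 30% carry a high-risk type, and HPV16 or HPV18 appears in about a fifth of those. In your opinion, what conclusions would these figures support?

These figures would support concluding that high-risk HPV is common in the sampled population, at about 30% (95% interval roughly 26–34%), and that most infected women carry types other than HPV16 or HPV18. Those two would affect about 27 women, or 6% of participants. Local screening should therefore cover the broader high-risk group and plan triage for nearly a third of women tested.

The shipping delay is unlikely to alter this. DNA on dry swabs generally remains amplifiable for weeks, and few beta-globin failures would argue against serious degradation. Modest loss might lower a borderline load grade or hide a faint positive, but these conclusions rest on which types are detected, and they would stand.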